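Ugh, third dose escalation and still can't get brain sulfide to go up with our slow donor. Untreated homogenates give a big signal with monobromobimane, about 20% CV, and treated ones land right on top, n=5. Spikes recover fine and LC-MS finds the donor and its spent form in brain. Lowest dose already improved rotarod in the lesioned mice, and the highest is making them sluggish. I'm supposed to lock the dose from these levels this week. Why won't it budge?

Most likely, your assay can't see the increase. Stop escalating, since sluggishness may be toxicity.

1. Monobromobimane in homogenates also captures sulfide liberated from bound pools, swamping free sulfide despite good spike recovery. Compare your prep with rapid, cold, deoxygenated processing. A much lower baseline implicates the prep.
2. Brain may oxidize sulfide as fast as it's released. If levels stay flat, try thiosulfate or protein persulfidation.
3. Your CV and group size only reliably detect about a 40% change, so smaller rises need more animals.

This week, provisionally lock the lowest dose on rotarod benefit, tolerability and LC-MS brain exposure. Then confirm it blinded against vehicle, spent donor and a lower dose. The spent donor tests whether the benefit needs sulfide release.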